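Fresh flavopiridol goes into the zebrafish dish every day, and still the phosphorylation that it should block can creep back to normal. Feedback may raise the amount of the inhibited kinase. What I take from this reading is that faithful delivery of an inhibitor doesn't ensure lasting inhibition.

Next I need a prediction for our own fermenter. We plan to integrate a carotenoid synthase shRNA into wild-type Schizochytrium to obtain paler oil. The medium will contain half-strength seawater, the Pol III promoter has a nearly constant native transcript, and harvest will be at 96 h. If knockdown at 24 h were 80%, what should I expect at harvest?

This is another unrelenting treatment judged by its opening effect, and such effects tend to erode. Hairpin transcription replaces the daily dosing, and synthase mRNA is what could creep back. Writing down 80% would understate the remaining transcript and might promise paler oil than we'll get.

I shouldn't import the feedback explanation, though. Knockdown does fade in Schizochytrium despite such promoters, but the proposed cause is the absence of an RNA-dependent RNA polymerase to amplify silencing. Providing one restores roughly 20% at 96 h, my only guide to the size.

Subtracting 20 points gives 60%, while dividing by 1.2 gives about 67%. I'll quote 60–67% as a provisional estimate and consider outcomes from 45% to 75%. If that spread changes whether the strain is worth using, I'll measure harvest mRNA in three independent transformants against the parent.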